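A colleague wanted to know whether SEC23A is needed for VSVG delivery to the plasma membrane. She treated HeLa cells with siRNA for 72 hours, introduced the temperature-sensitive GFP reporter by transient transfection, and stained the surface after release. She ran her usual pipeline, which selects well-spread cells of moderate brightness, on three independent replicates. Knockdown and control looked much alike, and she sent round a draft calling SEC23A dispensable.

The brightness filter removed the cells most likely to show a defect. SEC23B probably handles a modest cargo load alone, so losing SEC23A matters mainly when the load is heavy. Expect something like 10% inhibition in low and medium expressers and 30% in high expressers, although the evidence for those sizes is limited.

She should restore every healthy, GFP-positive cell, including those without surface staining, and reimage if the detector saturated. Averaging the restored data would still bury the effect under the modest majority. Within each replicate, she should therefore fix a boundary at the control's 80th percentile of total GFP, divide the cells below it into low and medium, and classify the knockdown identically.

Transport is surface over total fluorescence, both background-corrected. For each class and replicate, she should calculate R, the knockdown median divided by the control median, and report 100 × (1 − R). Her main test is log R against zero in high expressers across replicates. Plotting transport against expression will show whether the conditions separate as load rises.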